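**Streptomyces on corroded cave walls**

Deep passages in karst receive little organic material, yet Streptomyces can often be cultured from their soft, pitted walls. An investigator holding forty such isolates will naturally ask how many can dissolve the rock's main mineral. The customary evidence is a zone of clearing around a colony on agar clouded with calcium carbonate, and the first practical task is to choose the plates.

Build the screen around minimal agar from which the usual glucose has been omitted. Intuition suggests feeding the cells sugar so that they make acid, and on dilute nutrient agar this does promote dissolution. On a minimal base the effect can reverse, for reasons still unknown. A survey with glucose in every dish may consequently miss more than half of the capable strains.

Suspend 2 g/l CaCO₃ in an asparagine and mineral salts agar. Leave one portion unsweetened and supplement the other with 5 g/l glucose, for the occasional strain that needs it. Spot the whole collection on both and hold them, with uninoculated controls, at 28°C for four weeks. Assess clearing independently of growth, since a luxuriant colony may still be inhibited from dissolving carbonate.

Present each medium's positive fraction, together with the fraction positive at least once, which is a minimum estimate. The reversal has not been widely examined, so check its direction by counting the strains that clear exclusively on each plate. Whether those strains corroded the walls requires evidence from the cave itself.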